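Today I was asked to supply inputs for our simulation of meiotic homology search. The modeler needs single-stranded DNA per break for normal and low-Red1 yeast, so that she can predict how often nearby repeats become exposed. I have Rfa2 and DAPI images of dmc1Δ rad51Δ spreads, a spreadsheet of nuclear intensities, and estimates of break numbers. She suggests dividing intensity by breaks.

I cannot trust that numerator. It includes any RPA clumps in DAPI-poor regions, which form without resection and become more frequent when Red1 is scarce. The simulation would probably expose too many repeats in the mutant.

I will tally clumps separately and remeasure only chromosomal foci and tracks. Matched rad50S strains, with breaks but no resection, should then read near baseline. Even so, masked intensity is not a validated length measurement. The lengths I send her will come from hotspot Southern blots, with the images serving only as support.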